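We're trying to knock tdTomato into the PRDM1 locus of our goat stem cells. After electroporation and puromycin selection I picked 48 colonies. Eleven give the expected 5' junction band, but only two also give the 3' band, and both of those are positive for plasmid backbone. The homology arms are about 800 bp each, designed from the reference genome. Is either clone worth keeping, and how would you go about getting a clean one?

Keep both as backups for now. They probably carry whole-plasmid or tandem insertions, but a separate random insertion or leftover plasmid is possible. Retest backbone after a few passages, then run long-range PCR with primers outside both arms and check tdTomato copy number by ddPCR.

Try that PCR on the other nine too, since the 3' assay may be failing. Sequence your line across the arms and primer sites, as mismatches with the reference can spoil both PCR and recombination.

If none is clean, repeat with Cas9 RNP cutting within about 10 bp of the insertion, less donor, and a backbone DTA cassette for negative selection. The 800 bp arms are fine, but make sure the donor can't be recut. Pick about 96 colonies, screen for backbone first, and sequence both junctions and the untargeted allele.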